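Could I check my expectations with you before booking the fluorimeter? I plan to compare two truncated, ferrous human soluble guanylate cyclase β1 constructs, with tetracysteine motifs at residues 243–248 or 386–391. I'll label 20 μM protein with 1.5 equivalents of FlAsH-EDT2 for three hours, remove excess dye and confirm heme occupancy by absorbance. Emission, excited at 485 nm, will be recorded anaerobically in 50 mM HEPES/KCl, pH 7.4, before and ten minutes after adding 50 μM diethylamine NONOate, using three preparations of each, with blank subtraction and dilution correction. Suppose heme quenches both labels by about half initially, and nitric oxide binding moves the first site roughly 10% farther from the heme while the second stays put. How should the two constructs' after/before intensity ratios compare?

FlAsH intensity reports energy transfer to heme, which depends on spectral overlap as well as distance. With half the emission initially quenched and orientation unchanged, a 10% longer separation cuts the transfer rate to 0.56 of its starting value. Intensity rises from 0.50 to 0.64, a ratio of 1.28, against 1.00 for a stationary label.

Could the donor alter the dye directly? Fluorescein is not appreciably quenched by tens of micromolar NO, anaerobic conditions suppress nitrosating chemistry, and the buffer readily absorbs the released diethylamine. Any small remaining effect should be similar for both labels, whereas erasing the contrast would require a site-selective change exceeding 20%.

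Even without movement, however, nitrosylation reshapes the heme's visible bands. If overlap increased by an illustrative 20%, the ratios would become 1.19 and 0.91; a 20% decrease would give 1.38 and 1.11. Because both labels start equally quenched, their order survives. At 20 μM, changing heme absorbance could also attenuate the signal by roughly 10–20% in a 1 cm cuvette, but equally for matched samples. A short path or absorbance correction handles this. With neither site moving, the two ratios would shift together.

The 243–248 construct should therefore give the higher after/before ratio, by roughly 25–30%. The nominal values are 1.28 and 1.00, although heme spectral changes may displace both. The difference between constructs is the evidence for movement, and the 386–391 ratio need not equal exactly one.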